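Bare carbon nanotubes lose little weight in oxygen at 400 °C. When coated with a polyamine, however, they probably burn along with the coating. Assigning the loss to polymer therefore overestimates it, even after a bare-tube blank has been subtracted.

In yeast nuclei, staining for the protein RPA is used to gauge how far broken DNA ends have been trimmed. RPA also gathers in clumps of unknown nature, even where trimming is impossible, so whole-nucleus brightness should exaggerate the process.

The mechanisms differ, but both measurements credit one source with the output of two.

**Worked case**

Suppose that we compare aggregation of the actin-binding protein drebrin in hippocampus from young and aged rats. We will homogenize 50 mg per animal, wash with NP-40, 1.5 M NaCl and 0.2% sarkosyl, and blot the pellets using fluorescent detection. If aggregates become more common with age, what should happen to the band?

This band also has two possible sources, and will mostly follow the more plentiful. Aggregates are the intended quantity, like the coating or the trimmed DNA. Drebrin on normal filaments would be the unwanted addition, like burning tubes or clumps. The band would thus overstate aggregates, and could even weaken with age if the filament pool declines, falsely suggesting protection. This is conjecture for drebrin, although the corresponding TRIOBP-1 signal can halve in brains where aggregates are more frequent.

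No direction can safely be predicted, because a mild pellet of a cytoskeletal protein may largely represent its working pool. Add a stringent preparation using 0.5% Triton, 1.6 M sucrose, overnight salt and DNase, and two 0.5% sarkosyl washes. Verify that it eliminates actin while preserving a known aggregate. Blot homogenate and both pellets from every rat, and assess aggregation from the stringent pellet.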